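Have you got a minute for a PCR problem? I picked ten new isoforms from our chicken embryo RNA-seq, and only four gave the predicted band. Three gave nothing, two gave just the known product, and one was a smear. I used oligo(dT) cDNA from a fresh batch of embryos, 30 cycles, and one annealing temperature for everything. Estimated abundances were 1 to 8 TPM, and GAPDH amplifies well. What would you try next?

My best bet is that the assay is missing rare isoforms. Four out of ten under one set of conditions is a reasonable start, and GAPDH is too abundant to tell you much about targets at 1 to 8 TPM. I'd work through these in order.

1. Improve the PCR. Use a hot-start polymerase, 35 to 38 cycles, and cDNA from about 50 ng of RNA per reaction, with an annealing gradient from 56 to 66°C. Aim for products of 100 to 300 bp. For GC-rich targets, which are common in chicken, add 1 M betaine or 3 to 5% DMSO.

2. Redesign the two that gave only the known product, since the commoner isoform probably outcompetes the new one. Put one primer inside the novel exon or across the new junction, with only about five bases at its 3' end crossing over.

3. Remake the cDNA for the three blanks. Oligo(dT) underrepresents regions far from the poly(A) tail, so use 1 µg of DNase-treated RNA with random hexamers and a reverse transcriptase that works at 50 to 55°C. Amplify a constitutive region near each target too. If that also fails, suspect the cDNA or low gene expression.

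4. Treat the smear as mispriming. Try touchdown PCR with less template, and replace the primers if it persists.

5. Test the RNA you sequenced, if any remains. A band from that but not the fresh batch points to differences in stage or dissection, so match embryos by Hamburger-Hamilton stage.

Before ordering primers, spend ten minutes in IGV. Each new junction should have several uniquely mapped reads with good overhangs in more than one sample, because isoform TPMs can look respectable for misassembled transcripts.

Include no-RT and water controls, and Sanger sequence the products, including your four successes. For stubborn candidates, align the 100 bases around each splice site against each other, since a close match can mean the aligner invented an intron between repeat copies, even with good read support. That's less likely in the repeat-poor chicken genome. Otherwise try nested PCR, and drop any that still fail on the original RNA.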